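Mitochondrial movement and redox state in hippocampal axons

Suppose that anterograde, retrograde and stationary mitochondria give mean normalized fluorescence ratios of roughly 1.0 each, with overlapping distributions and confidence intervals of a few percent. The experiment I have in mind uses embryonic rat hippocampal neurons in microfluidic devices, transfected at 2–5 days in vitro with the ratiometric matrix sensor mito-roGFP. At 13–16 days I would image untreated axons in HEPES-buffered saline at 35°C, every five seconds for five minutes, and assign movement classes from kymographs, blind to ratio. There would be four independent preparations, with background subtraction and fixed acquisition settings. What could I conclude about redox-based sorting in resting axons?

Consider what a mitochondrion in one of these axons experiences. It has been importing roGFP for over a week, so the transfection is long past and the sensor has settled with the matrix glutathione pool. Could it be sitting at one end of its range, making every class look alike? The matrix is strongly reducing, but its alkaline pH also shifts the sensor's midpoint to more negative potentials. Resting mito-roGFP is normally partly oxidized, with ample room to rise. To hide a substantial difference, it would have to be pinned near a limit in all three classes, which is unlikely in healthy neurons. Sensitivity may be lower in the reducing direction, but an oxidized population being sent home should show up.

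Next, its medium is replaced with saline and it is illuminated about 60 times. Losing the medium's antioxidants or receiving too much light could oxidize it, but erasing class differences would require a strong stress. With glucose present, a few minutes of modest illumination at 35°C should leave it close to rest. Continued transport and stable ratios from first frame to last would confirm this from your existing movies.

During the recording it may pause or reverse, while the sensor responds over roughly minutes. Brief redox flickers could therefore be smoothed away, but a sustained state that determined its direction would be recorded.

You could reasonably conclude that matrix glutathione redox state does not differ appreciably among anterograde, retrograde and stationary mitochondria, which argues against redox-based sorting in these resting axons. This assumes a shared normalization reference across classes and intervals that reflect the four preparations. Ending some recordings with DTT and then an oxidant would convert your few percent into a bound on sensor oxidation. The result leaves open sorting under stress or the removal of rare, badly damaged mitochondria.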